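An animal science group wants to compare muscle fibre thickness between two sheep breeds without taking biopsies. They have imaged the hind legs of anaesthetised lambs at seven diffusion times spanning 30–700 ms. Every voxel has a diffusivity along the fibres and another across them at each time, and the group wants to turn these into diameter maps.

Water crossing fibres starts with free diffusivity D0 and slows as it meets membranes. The random permeable barrier model describes this as D0 times a declining function of time, shaped by time scale τ and membrane density ζ. Diameter follows as 2√(D0·τ)/ζ, and permeability as √(D0/(4τ)).

Restriction is therefore judged relative to D0. Substituting axial diffusivity probably raises that starting point too far, so the decline appears earlier and deeper. Hence τ falls and ζ rises, giving thinner, leakier fibres.

D0 should instead come from the radial curve, once averaging has suppressed noise. Fit all three parameters to a large region in each lamb, and calculate the flock's ratio of D0 to mean axial diffusivity above 50 ms. The human figure, about 0.9, cannot be assumed for sheep. Fit voxels with D0 fixed to your ratio times each lamb's axial mean and τ bounded around the regional values.

Both terms in permeability are now constrained, so compare breeds by diameter. Check against the regional fits, since even random parameters yield lifelike sizes.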